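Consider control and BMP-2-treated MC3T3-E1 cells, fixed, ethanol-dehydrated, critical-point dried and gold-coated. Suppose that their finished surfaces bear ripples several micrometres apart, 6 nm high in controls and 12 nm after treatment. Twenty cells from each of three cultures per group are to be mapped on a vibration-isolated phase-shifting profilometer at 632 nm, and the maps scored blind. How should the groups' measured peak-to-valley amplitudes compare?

My first question is whether a 6 nm ripple stands clear of the instrument's noise. A wavelength of 632 nm sounds coarse, but height comes from phase. In reflection, 6 nm changes the optical path by 12 nm, or about 0.12 radian, which is readily measurable. A vibration-isolated phase-shifting instrument typically has height noise of roughly a few tenths of a nanometre or better. Noise would have to reach several nanometres to hide these ripples or make the groups look alike, and uncorrelated pixel noise would not form regular waves several micrometres apart. It could slightly inflate a value taken from the single highest and lowest pixels, so I would measure crest to trough along the ripples.

Next I wonder whether the light really reports the top surface. On a bare, transparent cell, reflections from the substrate and variations in refractive index could masquerade as height. Here the gold provides a dominant reflection from a uniform material. A thin coat transmits some light, but the return from below is attenuated on both passes, so with an ordinary continuous coating I expect only a modest error. Drying and coating may have changed the living surface, but the stated heights already describe the finished specimens.

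Lastly, I consider whether the optics can follow the shape. Spacings of several micrometres are well resolved by a suitable objective with roughly micrometre or better resolution, and any slight smoothing should affect both groups similarly. The ripples are also far below the quarter-wavelength step, about 158 nm, at which phase becomes ambiguous. I would use the gently sloping parts of the cells and subtract their overall curvature identically.

I expect measured peak-to-valley amplitudes close to 6 nm in controls and 12 nm after BMP-2, a clearly resolved difference of about twofold.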